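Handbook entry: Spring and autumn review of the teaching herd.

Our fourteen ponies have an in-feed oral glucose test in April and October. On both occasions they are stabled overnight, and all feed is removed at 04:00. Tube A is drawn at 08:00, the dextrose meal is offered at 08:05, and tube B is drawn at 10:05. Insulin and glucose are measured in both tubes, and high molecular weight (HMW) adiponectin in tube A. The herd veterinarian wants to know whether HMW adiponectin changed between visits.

Use an ordinary paired comparison.

1. Read the collection times first. A glucose meal can raise HMW adiponectin by up to about half within two hours while total adiponectin looks unchanged, which makes post-test and resting results incomparable. Here, tube A precedes the meal and follows four hours without feed at both visits. The test cannot have affected it, so use the results as they stand.
2. Subtract each pony's April concentration from its October concentration. Pairing removes stable differences between animals.
3. Plot the pairs and report the median change. This shows both the size of any shift and whether most of the herd shares it.
4. Apply a Wilcoxon signed-rank test to the changes, since a small set of hormone results may not be normally distributed.
5. Report the finding as a comparison of resting HMW adiponectin. No correction or repeat bleeding is needed, because feeding conditions already match.
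6. Send the veterinarian the individual values with the insulin results and body weights, so that each pony can be assessed in context.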